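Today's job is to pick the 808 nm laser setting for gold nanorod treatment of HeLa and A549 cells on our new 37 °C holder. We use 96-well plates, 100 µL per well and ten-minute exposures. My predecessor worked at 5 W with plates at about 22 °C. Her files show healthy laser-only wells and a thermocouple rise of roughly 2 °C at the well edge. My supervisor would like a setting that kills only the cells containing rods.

My first thought is that ten minutes at 39 °C is harmless, so 5 W should do. But that number comes from the well edge, and cells under the beam may be hotter. I cannot be sure of that mechanism, but I am certainly giving up 15 degrees of margin. Tolerated power could drop to between a third and a fifth, or about 1 to 1.7 W. I will treat 5 W as damaging.

A series beginning at 2 W might contain nothing safe. I will therefore run 0, 0.5, 1, 1.5, 2 and 2.5 W on both lines, without rods, in the warm holder.

At 24 hours I will calculate viability as (irradiated − blank)/(unirradiated − blank), matching the time spent in the holder. I also want counts alongside the death stain, since cells can be missing without any looking dead.

I will choose a power below the more sensitive line's first decline, require 90% viability across three runs, and record its irradiance. Then I can test a nontoxic rod concentration against untreated, laser-only and rod-only controls.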